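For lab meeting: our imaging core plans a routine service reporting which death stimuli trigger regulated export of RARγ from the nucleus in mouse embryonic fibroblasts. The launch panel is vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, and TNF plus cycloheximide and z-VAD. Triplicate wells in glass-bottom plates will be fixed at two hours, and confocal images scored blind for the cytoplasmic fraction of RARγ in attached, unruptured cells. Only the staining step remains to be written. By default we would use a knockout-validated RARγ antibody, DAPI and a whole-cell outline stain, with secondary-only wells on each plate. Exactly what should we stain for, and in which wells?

We can start with what the default stains establish. Knockout validation supports antibody specificity, secondary-only wells reveal background, and DAPI with a cell outline defines the two compartments. Confocal sectioning and blind scoring help with shrinking cells and observer bias. We should therefore get a fair measure of where RARγ is.

To read that as regulated export, we need the nucleus to remain a working barrier, as it does in ordinary translocation assays on healthy cells. Here we are killing the cells. TNF with Smac mimetic or cycloheximide can activate caspases, which cleave nuclear pore components and let soluble proteins leak while the plasma membrane is still intact. Choosing attached, unruptured cells does not exclude this, and two hours is not reliably too early.

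Does z-VAD settle it? If it abolishes the shift, we could have either caspase-dependent export or caspase-dependent leakage. It can also redirect these fibroblasts toward necroptosis, where we cannot assume an intact nuclear barrier either. Cleaved caspase-3 staining would likewise identify apoptotic cells without telling us whether their nuclei leak.

We therefore need a bystander in the same cell: a soluble nuclear protein, roughly the size of RARγ, that should stay put unless the barrier fails. Histones and lamins are anchored and could falsely reassure us, while HMGB1 undergoes regulated release itself. From memory, RanBP3 has a suitable size and distribution, though we would need to confirm before launch that it is nuclear in our cells and escapes when their nuclei are deliberately permeabilized.

Without that marker, we risk routinely reporting nuclear leakage as export. We should stain for RARγ, DAPI, the cell outline and the validated soluble nuclear marker together in every scored well, including all vehicle and z-VAD replicates, keeping the secondary-only wells on each plate. We then report export only where RARγ moves out while the marker stays nuclear, and list cells in which both move as having lost nuclear compartmentalization.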